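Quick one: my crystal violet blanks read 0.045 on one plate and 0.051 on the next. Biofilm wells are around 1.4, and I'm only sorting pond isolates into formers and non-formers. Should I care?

No, those are both normal blanks, and a difference of 0.006 is less than half a percent of your biofilm signal. Subtract each plate's own mean blank and carry on.

For sorting, a common cutoff is the mean of that plate's stained, medium-only wells plus three standard deviations, compared with the uncorrected readings. Wells at 1.4 are clear formers. Very tight blanks can make that cutoff generous, so treat isolates between the cutoff and about twice that value as borderline, and repeat them from a fresh culture if the call matters.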